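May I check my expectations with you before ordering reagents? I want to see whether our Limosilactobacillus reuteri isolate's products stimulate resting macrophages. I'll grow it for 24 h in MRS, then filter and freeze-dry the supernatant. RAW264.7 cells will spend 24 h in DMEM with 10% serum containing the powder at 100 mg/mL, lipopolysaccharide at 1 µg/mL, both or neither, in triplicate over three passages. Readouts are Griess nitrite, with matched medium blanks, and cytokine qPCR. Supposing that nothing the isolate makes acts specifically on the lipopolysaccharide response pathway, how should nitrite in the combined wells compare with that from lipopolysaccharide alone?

The dose is best converted back into broth. Spent MRS contains roughly 40–50 mg of solids per mL, so 100 mg/mL amounts to about double-strength broth on top of DMEM. Its lactate, acetate, salts and peptides would add very roughly 500–1,000 mOsm/kg to a medium normally near 330. The accompanying acid could also exhaust DMEM's 44 mM bicarbonate.

Osmotic and acid injury begin within minutes, whereas lipopolysaccharide needs several hours to induce nitric oxide synthase. Most macrophages would therefore be disabled or dying before appreciable nitrite accumulated. Broth colour is a smaller concern that matched blanks largely correct, but blanks cannot correct for lost cells, and qPCR from dying cultures would also mislead.

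Nitrite in the combined wells should thus fall far below that from lipopolysaccharide alone, probably close to blank, without any specific action on the pathway. This would mimic an anti-inflammatory effect, while the powder-only wells would hide any stimulation. A pilot should titrate roughly 0.1–10 mg/mL, checking pH, osmolality and viability alongside identically processed uninoculated MRS. Only at doses that leave the cells healthy could comparable nitrite be expected.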